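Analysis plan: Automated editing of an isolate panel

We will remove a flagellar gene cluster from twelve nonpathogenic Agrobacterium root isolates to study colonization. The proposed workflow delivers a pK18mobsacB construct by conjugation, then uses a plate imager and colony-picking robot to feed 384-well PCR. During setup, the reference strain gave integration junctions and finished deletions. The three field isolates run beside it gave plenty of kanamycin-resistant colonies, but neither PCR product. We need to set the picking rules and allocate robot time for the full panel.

The natural first move is to pick more colonies from the stubborn isolates and raise the sucrose concentration. Both measures assume that the donor has integrated. The missing junctions suggest that it has not, and native kanamycin resistance could explain the colonies. Success in the reference strain does not predict crossovers in its relatives. We will therefore use a replicating donor, which should allow recombination across many more cells and generations.

1. We will plate each untransformed isolate on the intended antibiotics and use only markers to which it is sensitive.
2. We will build a mobilizable pVS1 donor without T-DNA borders. Its backbone will carry sacB, eforRed, and a resistance gene. Arms of about 1 kb, matched to each isolate, will surround a spectinomycin resistance and sfGFP cassette bounded by direct FRT repeats.
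3. After mating, we will select against the E. coli donor and for the cassette, starting at 100 µg/mL spectinomycin for three days at 28°C.
4. The robot will inoculate eight colonies per isolate into separate wells of antibiotic-free broth for overnight growth. Pinning directly onto sucrose risks poor plasmid loss.
5. Cultures will be spread on M9 with spectinomycin and 10% sucrose, favoring cells that keep the cassette and shed the backbone.
6. The picking rule will be green present and red absent, checked again after restreaking and color development. Growth alone is insufficient, because plasmid-bearing escapes may outnumber rare recombinants.
7. A replacement will be called only after PCR with primers external to both arms.
8. An unstable Flp plasmid will remove the cassette, leaving one FRT site. We will require loss of green, a shorter amplicon, and loss of the Flp plasmid on replica plates after unselected growth.
9. Genome sequencing will confirm each final strain.

This design has little track record across strains. We will therefore log confirmed replacements per culture for the first isolates before allocating the remaining robot time.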